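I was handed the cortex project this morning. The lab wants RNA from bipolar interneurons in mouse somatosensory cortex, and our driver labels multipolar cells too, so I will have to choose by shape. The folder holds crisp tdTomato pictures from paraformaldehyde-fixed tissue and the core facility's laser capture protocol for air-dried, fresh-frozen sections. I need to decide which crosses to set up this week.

I must first put the fluorophore on a multipass transmembrane protein, so I'll cross the driver to a Cre-dependent ChR2-YFP line. That direct fusion should keep dendrites visible after drying and xylene. A 2A or IRES version would leave the fluorophore soluble, and soluble reporters seem to drain through freeze-damaged membranes, however good they look fixed.

If cell bodies were enough, I'd first try our tdTomato, embedding fresh and keeping sections frozen until quick dehydration. I can't count on that for dendrites.

Cortex is untested ground for the fusion, as is separating close subtypes, so one unfixed brain gets a full rehearsal. I want no more than roughly a tenth of cells labeled. I'll cut at 10–12 µm, dry for five minutes, and run 75%, 95% and 100% ethanol for 30 seconds apiece, then xylene for a minute. I'll capture promptly at 40×, lyse within the hour, pool 100–300 somata and amplify. Subtype markers and reporter enrichment over unlabeled neighbors will test my picks. I should also consider whether ChR2 affects our transcripts.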